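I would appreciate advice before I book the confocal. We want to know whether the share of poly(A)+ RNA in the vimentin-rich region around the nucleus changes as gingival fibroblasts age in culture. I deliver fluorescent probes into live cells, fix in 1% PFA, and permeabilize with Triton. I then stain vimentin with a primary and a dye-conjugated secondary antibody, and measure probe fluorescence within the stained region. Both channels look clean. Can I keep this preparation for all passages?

Yes, keep it. PFA becomes a concern when RNA-vimentin contacts are read by proximity ligation, where it can give fewer puncta than methanol and acetone despite normal staining. You are measuring probe fluorescence and ordinary immunofluorescence, both of which hold up well in PFA. There is no ligation signal to lose, so you have no reason to switch.

Let the cells recover in medium for 15 minutes after delivery. Fix in 1% PFA in PBS for 10 minutes, treat with 0.2% Triton X-100 for 5 minutes, then block and stain at your established dilutions. Include cells without probe, cells without primary antibody, and single-label samples to assess background and bleed-through.

Acquire whole-cell stacks with identical, unsaturated settings. Define the vimentin-rich region by one rule throughout, and divide its background-corrected probe intensity by the cytoplasmic total. Record the region's share of cytoplasmic volume too, since older cells often enlarge. Compare passages across independent cultures, and describe the result as regional distribution, because confocal overlap cannot establish molecular contact.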